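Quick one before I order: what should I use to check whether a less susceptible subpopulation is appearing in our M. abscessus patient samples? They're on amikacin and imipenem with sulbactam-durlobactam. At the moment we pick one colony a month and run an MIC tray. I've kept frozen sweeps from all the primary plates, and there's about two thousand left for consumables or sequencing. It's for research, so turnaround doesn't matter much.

Use population analysis profiling on your frozen sweeps, then sequence selected colonies. A single colony will usually miss a minority, whereas plating can detect roughly one cell in a million without your knowing the mechanism. Order Mueller-Hinton agar, Middlebrook 7H10, OADC, Tween 80, plates and the drugs, checking the durlobactam price first.

Start with each patient's earliest and latest sweeps, with minimal regrowth. Disperse with beads and 0.05% Tween, let clumps settle, and spot tenfold dilutions from about 10⁸ CFU/mL onto drug-free agar and twofold steps from 0.5 to 16 times the baseline agar MIC. Spread 100 µL undiluted at the higher concentrations. Test amikacin, imipenem alone, and imipenem with sulbactam-durlobactam fixed at 4 mg/L each. Add durlobactam alone on 7H10, using small plates to save drug. Run duplicates with ATCC 19977 alongside, incubate at 30°C, and count at days five and seven, continuing to fourteen for amikacin.

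Imipenem decays quickly, so pour those plates on the day and distrust late colonies. Passage a few survivors without drug and repeat their MICs. Do this on agar for durlobactam, because resistant mutants can look unchanged in a broth tray, though their effect on the combination is unknown. Look for a surviving fraction that rises reproducibly, say tenfold or more, over baseline, then test the intervening months. Occasional colonies near the detection limit may have arisen in culture, and a sweep from only 50 colonies can't tell you much about variants below a few percent in the patient.

I'd allow about 800 for plating and 1,000 for sequencing roughly ten genomes, including baselines, keeping the rest for repeats. In durlobactam survivors, check ponA1, whose loss is one route to resistance. For amikacin, Sanger sequencing of rrs around position 1408 (E. coli numbering) is a cheap first check. If amikacin becomes your main interest, deep amplicon sequencing of the sweeps will track variants down to about 1%, but β-lactam mechanisms are too poorly defined for that approach.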